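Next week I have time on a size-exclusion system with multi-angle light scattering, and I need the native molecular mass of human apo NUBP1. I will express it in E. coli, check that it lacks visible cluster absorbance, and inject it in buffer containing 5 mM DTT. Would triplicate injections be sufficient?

Inject chelated protein beside untreated and mock-treated protein before assigning a mass. NUBP1 can purify as a DTT-resistant dimer with essentially no cluster, so replicates could simply repeat a misleading answer. Overnight incubation at room temperature in 100 mM pyridine-2,6-dicarboxylic acid and 25 mM MOPS, pH 7.0, gives monomer.

Also inject a folded mutant with both C-terminal cysteines changed to alanine. After removing the chelator, check that cluster add-back restores dimer only with sulfide and those cysteines. If chelation and mutation both give monomer, report that mass for apo NUBP1.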